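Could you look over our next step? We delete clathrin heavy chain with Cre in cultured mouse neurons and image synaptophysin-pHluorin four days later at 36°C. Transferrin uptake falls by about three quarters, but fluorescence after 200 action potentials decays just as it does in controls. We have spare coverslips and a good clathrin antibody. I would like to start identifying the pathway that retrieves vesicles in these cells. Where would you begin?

Deplete further, and plot retrieval and transferrin uptake against measured residual clathrin before looking for another pathway. Transferrin uptake fails early, so its loss cannot show that you removed enough. Retrieval can stay nearly normal with a quarter of the protein left and then slow severalfold near an eighth, even at your temperature.

Sample daily from now until about 90% or more is gone. Each day, divide background-subtracted somatic staining in Cre cells by that in untransfected neighbors, and let this ratio set your endpoint. Run both assays on matching days. Normalize pHluorin traces as (F − baseline)/(peak − baseline) and take the initial decay slope in percent per second.

If retrieval fails, confirm that wild-type clathrin rescues it, that other endocytic proteins are unchanged, and that external acid quenches the lingering signal. If it never fails, say only that it tolerates the depletion you reached. Labs have reported mixed results, so use your own curves to check whether these rough thresholds apply.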